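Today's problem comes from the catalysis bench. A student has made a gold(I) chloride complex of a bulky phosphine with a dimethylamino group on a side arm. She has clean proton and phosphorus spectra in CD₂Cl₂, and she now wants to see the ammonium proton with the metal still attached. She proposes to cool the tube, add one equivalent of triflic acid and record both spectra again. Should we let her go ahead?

A hasty verdict would reject her acid for a problem that belongs to another metal. With a phosphine–silver chloride complex, triflic acid can strip out the metal even in the cold. Silver is labile, AgCl precipitates, and the proton ends up on phosphorus. There you would use cold HCl, whose chloride appears to keep silver bound as a soluble dichloroargentate.

But her metal is gold. Gold(I) holds a phosphine much more tightly, so that easy route to metal loss is absent, and a strong acid with a weakly coordinating anion is a sensible choice.

She should therefore do what she proposed. She records cold reference spectra, adds her one equivalent and acquires again at the same temperature. She looks for a new downfield N–H signal and a downfield move of the N-methyl signal, then confirms the site by ¹H–¹⁵N HSQC. Her phosphorus signal should remain in the coordinated region, with no large one-bond proton coupling. Remember that a proton-decoupled singlet is normal here, because gold gives no resolved splitting.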